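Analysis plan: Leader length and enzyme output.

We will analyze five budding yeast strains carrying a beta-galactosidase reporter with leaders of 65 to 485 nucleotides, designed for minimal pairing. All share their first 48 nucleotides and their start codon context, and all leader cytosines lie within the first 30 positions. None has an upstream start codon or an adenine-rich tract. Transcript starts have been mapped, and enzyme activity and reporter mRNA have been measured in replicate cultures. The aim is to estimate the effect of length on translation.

We will divide activity by mRNA, plot the ratio against length, and report the fold change from shortest to longest with a confidence interval. Such a curve can overstate the cost of length when designing against pairing makes repressive cytosine-rich motifs accumulate, or when the cap end varies. Here every cytosine sits in the shared opening segment, so both motif count and cap end are constant. No motif adjustment or redesign is needed, and we will read the trend as the effect of length on this reporter under these growth conditions.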